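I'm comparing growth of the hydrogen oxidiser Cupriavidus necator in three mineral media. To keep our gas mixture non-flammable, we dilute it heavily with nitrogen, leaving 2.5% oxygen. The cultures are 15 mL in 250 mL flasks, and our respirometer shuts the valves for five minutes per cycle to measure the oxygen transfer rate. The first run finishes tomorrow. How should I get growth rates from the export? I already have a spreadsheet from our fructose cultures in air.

The usual spreadsheet fits an exponential from the end of the lag to the plateau, which here would probably underestimate growth. With so little oxygen, expect the oxygen transfer rate (OTR) to bend over for hours before flattening. Equal uptake takes about eight times the share of headspace oxygen that it does in air, so the driving force sags during closures and as the culture becomes more active.

Most importantly, choose each flask's fitting window separately. Plot ln(OTR) against time and take the slope of the early straight stretch only. If removing the last few points steadily raises the slope, you are still including the bend.

Next, look for dips and a sinking baseline in the raw oxygen readings. Estimate the fractional dip as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Even a small value does not promise a sharp corner.

This expectation rests on limited methanotroph evidence, and depletion is only a likely contributor. Check it with smaller and larger fills: under oxygen transfer limitation, fuller flasks should slow sooner and level off lower. Also confirm that hydrogen uptake stays well below its own transfer capacity.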